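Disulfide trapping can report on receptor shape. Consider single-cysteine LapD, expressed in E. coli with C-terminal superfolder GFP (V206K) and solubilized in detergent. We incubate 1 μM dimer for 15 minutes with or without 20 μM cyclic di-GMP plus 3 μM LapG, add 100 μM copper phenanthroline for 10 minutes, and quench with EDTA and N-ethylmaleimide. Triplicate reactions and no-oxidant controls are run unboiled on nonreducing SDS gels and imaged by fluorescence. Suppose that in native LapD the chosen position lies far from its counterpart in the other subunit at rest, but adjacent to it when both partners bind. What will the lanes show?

Copper phenanthroline promotes disulfide formation between cysteines that come into close contact. SDS then separates unlinked subunits while linked ones stay together, and superfolder GFP remains fluorescent in unboiled samples, revealing both forms.

Could separate dimers collide and crosslink regardless of shape? At 1 μM, such encounters are far less frequent than those between adjacent cysteines within a dimer, whose effective concentration is roughly millimolar or higher. V206K suppresses association through GFP, and the quench prevents oxidation after denaturation, so stray linkage should contribute only faint background.

The no-oxidant lanes will therefore show essentially just monomer, nominally about 100 kDa, although folded GFP shifts its mobility somewhat. Oxidized resting LapD will also run mainly as monomer, with at most a weak dimer band. With cyclic di-GMP, LapG and oxidant, all three replicates should show a prominent dimer band, nominally about 200 kDa, and correspondingly less monomer. The increase in the dimer's share of lane fluorescence reports the switch to the activated conformation.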